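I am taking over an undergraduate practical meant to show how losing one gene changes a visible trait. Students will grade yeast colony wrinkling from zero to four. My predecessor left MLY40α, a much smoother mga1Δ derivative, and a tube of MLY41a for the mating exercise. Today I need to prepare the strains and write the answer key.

A mutation shared by control and knockout can still determine how different they look. MLY40α has a RIM15 stop allele, 1216G>T, that is almost invisible alone but magnifies the faint effects of mga1Δ and tpk2Δ. My one-gene demonstration probably involves two. I will confirm by sequencing that our MLY41a is RIM15⁺, delete MGA1 there, and base the key on that pair, expecting little difference. The old knockout gets relabeled as a double mutant. Students will compare within mating types, because MATα itself makes these colonies slightly simpler.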